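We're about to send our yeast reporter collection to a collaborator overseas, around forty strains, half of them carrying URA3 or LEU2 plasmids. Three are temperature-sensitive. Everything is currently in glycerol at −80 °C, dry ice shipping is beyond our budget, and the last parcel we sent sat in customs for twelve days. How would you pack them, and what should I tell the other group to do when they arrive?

Send them dried on sterile filter paper, which survives weeks at ambient temperature.

1. Grow fresh patches, selecting for plasmids and keeping temperature-sensitive strains at 23 to 25 °C.
2. Spot 20 µL of thick suspension onto duplicate filters, dry aseptically and wrap individually in sterile foil. Add agar stabs for the three sensitive strains.
3. Courier them insulated, with genotypes, growth conditions, a nonpathogenic yeast declaration and any GMO import permit. Keep a spare set.

Tell the recipients to lay each filter on YPD, or the appropriate dropout for plasmid strains, wet it, streak out and allow three to five days at 25 °C. They should check markers, fluorescence and temperature sensitivity, then promptly freeze stocks in 15% glycerol. Include spots of plasmid DNA in case any need retransforming.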